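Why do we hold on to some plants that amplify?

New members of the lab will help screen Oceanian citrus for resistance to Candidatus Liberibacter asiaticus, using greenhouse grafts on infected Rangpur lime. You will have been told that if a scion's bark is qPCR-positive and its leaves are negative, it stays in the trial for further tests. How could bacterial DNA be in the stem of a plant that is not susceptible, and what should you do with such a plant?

The cause is unsettled. The bacterium travels in phloem sap, and qPCR detects dead cells as well as live ones, so it may arrive from the rootstock and die. It may instead survive in stem patches of a partly resistant scion. Either way, these scions can have positive stems, tips included, with negative leaves, negative regrowth and budwood that does not transmit.

1. Verify rootstock infection and include sweet orange scions, because negatives count only under a real challenge.
2. Assay midribs for 24 months, extracting them apart from bark so that stem DNA cannot pass for leaf infection. Reproducibly positive leaves exclude full resistance.
3. Graft two 3–5 cm apical pieces onto healthy sweet orange to test transmission. Tip-prune at three months, and assay 4–6 leaves at 12 and 24 months.
4. Cut the scion to 5 cm above the union, and assay 5–10 new leaves 30 days later. Do this last, since it removes the canopy.
5. Enter the plant as resistant when steps 2–4 are negative for it and positive for sweet orange, whatever its bark reads.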